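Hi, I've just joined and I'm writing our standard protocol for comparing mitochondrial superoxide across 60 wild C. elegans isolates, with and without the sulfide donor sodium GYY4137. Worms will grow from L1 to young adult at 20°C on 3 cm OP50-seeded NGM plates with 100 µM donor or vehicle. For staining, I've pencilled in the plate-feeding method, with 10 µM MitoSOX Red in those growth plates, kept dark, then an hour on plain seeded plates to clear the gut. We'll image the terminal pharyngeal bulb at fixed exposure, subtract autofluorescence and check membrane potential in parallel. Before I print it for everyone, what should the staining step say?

A brighter pharyngeal bulb can mean more superoxide, more dye delivered, or more dye that was oxidized before it arrived. Autofluorescence subtraction removes differences in native pigment, the clearing hour reduces signal from the gut lumen, and the parallel membrane potential measurement addresses voltage-dependent accumulation. Those parts of the protocol can stand.

None of them accounts for what happens to MitoSOX in a growth plate. Development from L1 to young adult takes roughly two days at 20°C, during which the probe sits in aerated agar with live bacteria. Darkness prevents photo-oxidation, but air and bacterial metabolism can still generate fluorescent products. In the treated plates, the probe also shares that time with a sulfide donor, which could alter its oxidation directly or through the lawn. An apparent treatment effect could therefore arise outside the worm, and the vehicle control would not reveal it.

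Long exposure could also change the animal. MitoSOX is a lipophilic cation whose ethidium-like products bind nucleic acids, so it risks disturbing mitochondria just as larvae are expanding their mitochondrial DNA. Wild isolates may differ in sensitivity, and slower developers would receive a longer dose. Either could masquerade as natural variation in superoxide.

A short, timed stain after growth removes the developmental exposure, and staining washed worms in buffer separates the probe from the lawn and external donor. Handling is then identical across groups, although the comparison will capture donor effects that persist through staining, and red fluorescence remains an index of probe oxidation rather than a specific superoxide assay.

The step should read: “Grow worms with donor or vehicle, without dye. Wash young adults three times in M9. Stain in freshly diluted 10 µM MitoSOX in donor-free M9 for one hour at 20°C, rocking in darkness. Wash, clear for one hour on plain seeded plates in darkness, and image immediately.” Interference during growth is an unproven risk, but likely enough to justify this change before printing.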